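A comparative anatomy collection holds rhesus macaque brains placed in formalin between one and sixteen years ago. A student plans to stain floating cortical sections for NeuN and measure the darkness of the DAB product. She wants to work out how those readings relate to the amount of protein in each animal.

Color requires bound antibody, so approximately:

signal = protein × detectability(antibody, fixation years).

Signal ratios therefore reflect protein only when detectability is equal and above zero.

To keep it above zero, select on performance in similarly aged material. In human cortex, Abcam's mouse monoclonal ab104224 (1:5,000) tolerates about twenty years, while its rabbit monoclonal ab177487 can fail by five.

To equalize detectability, compare animals with similar fixation times. A shared correction cannot work, since NeuN, Iba1 and Nissl decline while GFAP sometimes climbs.

Laboratories disagree and macaques may differ, so first test both ends of the collection.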